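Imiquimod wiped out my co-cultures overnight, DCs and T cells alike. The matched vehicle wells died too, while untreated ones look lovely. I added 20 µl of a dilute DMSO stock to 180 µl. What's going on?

The DMSO almost certainly killed them. Adding 20 µl to 180 µl gives 10% DMSO if the stock was made in neat solvent, however dilute the drug. That is lethal to primary cells overnight and explains why the vehicle wells died too. Aim for 0.1% or less.

1. Choose your dose first. Imiquimod is usually used at 1 to 5 µg/ml, so 0.1% DMSO requires a stock of 1 to 5 mg/ml.
2. Check which form you have. The free base dissolves poorly and may not reach the top of that range, even with warming. The easiest alternative is imiquimod hydrochloride in sterile, endotoxin-free water.
3. Keep your pipetting volumes by making an intermediate dilution. Dilute the 1,000-fold stock 1:100 in warm medium just before use, check for crystals, then add 20 µl to 180 µl. Treat the vehicle identically.
4. Repeat with fresh cells, including untreated and vehicle wells, and check viability and DC CD86 the next morning.

If you need up to 0.5% DMSO to reach your dose, treat the DCs alone for a few hours and wash before adding T cells. Should your original stock turn out to have been mostly aqueous already, replace the diluent, since both sets of dead wells received that too.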